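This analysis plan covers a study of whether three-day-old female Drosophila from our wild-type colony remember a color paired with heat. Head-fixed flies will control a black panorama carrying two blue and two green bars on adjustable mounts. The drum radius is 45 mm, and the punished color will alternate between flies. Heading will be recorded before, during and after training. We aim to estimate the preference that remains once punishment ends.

Memory scores on black depend on retinal elevation, and can approach zero at or below eye level despite intact discrimination and heat avoidance. We will therefore center bars at +20°, with edges 7.9 and 26.0 mm above the eye. Heads will be leveled, and frontal retinal elevation logged as bar elevation minus upward pitch. The outcome will be heat-off (safe time − punished time)/total time. Because the optimum may vary between rigs, separate pilot flies will check the placement on that outcome. Training performance will not count as validation.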